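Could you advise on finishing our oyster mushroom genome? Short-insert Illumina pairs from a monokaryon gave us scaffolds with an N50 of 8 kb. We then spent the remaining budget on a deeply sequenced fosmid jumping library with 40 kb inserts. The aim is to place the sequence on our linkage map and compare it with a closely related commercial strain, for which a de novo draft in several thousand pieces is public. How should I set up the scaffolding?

Put the commercial strain's draft to work first. A 40 kb jump passes over several 8 kb scaffolds, so even deep coverage tends to build interleaved chains that count one another's sequence as gaps. You need shorter links, and the draft supplies them wherever it runs across your breaks.

1. Exhaust your short-insert links.
2. Align your scaffolds to the draft, with an identity threshold based on single-copy divergence, and chain the hits into unique anchors.
3. Connect scaffolds that lie consecutively on one draft piece, demanding two supporting observations per connection.
4. Transfer only order, orientation and rough spacing. Copying bases would erase the strain differences you want to find.
5. Once the joined scaffolds approach 40 kb, apply the fosmid pairs and then the linkage map.

This procedure is not well established for your library type, so check that the final span is near the genome size implied by the original scaffolds and unassembled reads. Also test borrowed joins against marker order wherever possible, because they can mask rearrangements between strains.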